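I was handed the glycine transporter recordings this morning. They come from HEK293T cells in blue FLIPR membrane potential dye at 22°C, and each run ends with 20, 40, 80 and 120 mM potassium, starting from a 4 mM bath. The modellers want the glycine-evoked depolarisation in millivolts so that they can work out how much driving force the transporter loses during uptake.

My first instinct is to assign step voltages using Goldman-Hodgkin-Katz and published permeabilities. But if those overstate sodium or chloride permeability, my voltage span shrinks, and I could report half the real loss of driving force from a beautiful fit.

I'll use Nernst instead. After subtracting background and dividing by baseline, I'll regress ln(F/F0) on ln(K/4), keeping only points above 10 mM and leaving the intercept free. The slope is minus the dye's apparent charge, z. Each glycine response then becomes ΔV = (25.4 mV/|z|) × ln(F/F0).

That can land within roughly 10% of voltage clamp, although the supporting evidence is slim. It also needs potassium to control the potential, and being HEK cells doesn't settle that.

So before sending anything, I'll compare z with −0.7. If its magnitude reaches 1, I'll suspect my millivolts are too small. If it falls well short of 0.6, the cells may depolarise less than Nernst says, making my numbers double the truth or worse. I would then hold them back until we've patched cells while recording fluorescence.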